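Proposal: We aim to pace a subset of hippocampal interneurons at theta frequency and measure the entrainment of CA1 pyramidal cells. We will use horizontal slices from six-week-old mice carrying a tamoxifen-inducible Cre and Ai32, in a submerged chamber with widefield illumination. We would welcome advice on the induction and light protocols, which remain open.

Review: The open choices include how long an induced gene runs before its product is put to work. Too short a period can leave cells marked but underequipped. In this case, fluorescent interneurons might ignore the flashes, and poor entrainment would be blamed on their place in the circuit.

I recommend completing tamoxifen by P21 to leave three weeks. Ai32 needs about that long in one dorsal horn line, where one-week responses are subthreshold, probably because opsin accrues slowly. Hippocampus may differ, so plot peak photocurrent (500 ms step, −70 mV) against days since induction, and confirm spiking at the chosen interval.

Pacing needs its own evidence. With constitutive expression, some spinal interneurons follow 10 Hz while others, in different conditions, often fail at 2 Hz. Measure spike probability and jitter from rest at 0.1, 2 and 10 Hz, and attempt entrainment only within the range these cells follow.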